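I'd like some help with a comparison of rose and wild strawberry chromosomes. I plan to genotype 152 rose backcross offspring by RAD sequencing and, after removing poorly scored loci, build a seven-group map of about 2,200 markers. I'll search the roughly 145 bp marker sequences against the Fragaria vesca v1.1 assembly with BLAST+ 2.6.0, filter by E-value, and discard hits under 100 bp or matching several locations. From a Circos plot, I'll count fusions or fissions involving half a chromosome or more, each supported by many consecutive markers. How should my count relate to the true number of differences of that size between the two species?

Let's imagine that we get the wrong count despite a clean map and unique hits. The step those checks cannot see is the strawberry reference, because a misplaced scaffold would give us consecutive markers all agreeing on a false location. Version 1.1 is an older short-read assembly, so we should expect some misplaced and inverted pieces. To change our count, however, roughly 15 Mb, about half a chromosome, would have to be assigned to the wrong chromosome. Its scaffolds are mostly much smaller and were anchored to a genetic map, so that would take many coordinated errors. Local mistakes will mostly give us stray links.

We might also lose too many markers to sequence divergence. Yet even if only 10 to 20% survive, we keep roughly 30 to 60 per linkage group, enough to reveal half-chromosome blocks unless coverage is extremely uneven.

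We should therefore expect our count to match the true number of differences of that size, with ambiguity mainly for blocks near the cutoff. We should count each event once, even if it produces several ribbons. Smaller rearrangements remain outside the claim, and deciding which lineage fused or split a chromosome would require an outgroup.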